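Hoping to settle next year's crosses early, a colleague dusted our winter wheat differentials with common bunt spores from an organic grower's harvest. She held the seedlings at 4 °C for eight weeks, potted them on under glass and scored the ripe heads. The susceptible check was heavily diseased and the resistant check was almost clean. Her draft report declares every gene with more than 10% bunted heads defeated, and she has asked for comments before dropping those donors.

The eight weeks of unbroken cold, followed by growth under glass, change what these scores mean. The 10% rule belongs to field nurseries. After this indoor treatment, lines that would withstand the same spores outside can exceed it, so the draft may discard several useful donors.

Her checks offer little protection. A susceptible line is already near its ceiling, and a strongly resistant one stays clean in either place, while the lines between them can change verdict. Even a good correlation with field rankings would not show that the same lines fall below the cutoff. Nor can she subtract a fixed allowance, because the shift differs among genes.

I would replace "defeated" with "unconfirmed" and finish the work this way.

1. Treat all differentials and both checks with the same spore batch, at about 0.75 g per 100 g of seed.
2. Drill them outside in autumn once the soil is at 5–10 °C. Allow roughly 140 plants per plot, at least two randomized blocks and two seasons.
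3. Score a head as bunted if any spikelet is affected, and report 100 × bunted heads / total heads. Passes are doubtful if the susceptible check falls below about 50%.
4. Drop a gene only if it repeatedly exceeds 10% in these plots. Retain those that stay at or below that level.
5. Send close or inconsistent cases back to the field. Mixed spores can conceal a rare virulent race, but a higher indoor score cannot distinguish that from an environmental effect.
6. Mark genes that fail only under glass as possibly environment-sensitive, and use them alongside other effective genes. Leave lines that cannot survive winter undecided.

Prolonged cold is the likely explanation, though the evidence is thin. Comparing her two sets of verdicts will show which of our lines are affected. Dwarf bunt and spores from other regions need their own tests.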